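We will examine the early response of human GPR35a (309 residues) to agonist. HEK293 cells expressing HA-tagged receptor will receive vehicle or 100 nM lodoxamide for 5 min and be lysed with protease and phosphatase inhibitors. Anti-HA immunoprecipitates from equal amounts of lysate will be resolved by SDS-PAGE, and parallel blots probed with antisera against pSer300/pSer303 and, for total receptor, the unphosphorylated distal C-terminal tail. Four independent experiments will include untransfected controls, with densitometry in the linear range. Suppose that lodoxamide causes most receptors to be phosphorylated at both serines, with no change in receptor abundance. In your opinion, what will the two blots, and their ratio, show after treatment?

An antiserum raised against an unphosphorylated peptide reports total protein only if phosphorylation leaves its epitope intact. In a 309-residue receptor, Ser300 and Ser303 lie within the last ten residues, inside the distal tail that this antiserum recognises. Two bulky, charged phosphates there are likely to impair binding, and they will survive both SDS-PAGE and your inhibitor-protected lysis.

After lodoxamide, the pSer300/pSer303 blot should show a strong increase. The tail blot will probably become fainter despite unchanged receptor abundance, because most receptors now carry the modified epitope. The size of that drop depends on how many antibodies in the serum bind clear of the phosphates.

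The ratio will therefore rise but overstate the increase in phosphorylation. For illustration, if the tail signal fell to a quarter, the ratio would be inflated fourfold. The fainter band could also be mistaken for receptor degradation.

Normalise to an anti-HA blot of the same immunoprecipitates instead. Treating a portion with lambda phosphatase should restore the tail signal and confirm that the epitope was masked.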